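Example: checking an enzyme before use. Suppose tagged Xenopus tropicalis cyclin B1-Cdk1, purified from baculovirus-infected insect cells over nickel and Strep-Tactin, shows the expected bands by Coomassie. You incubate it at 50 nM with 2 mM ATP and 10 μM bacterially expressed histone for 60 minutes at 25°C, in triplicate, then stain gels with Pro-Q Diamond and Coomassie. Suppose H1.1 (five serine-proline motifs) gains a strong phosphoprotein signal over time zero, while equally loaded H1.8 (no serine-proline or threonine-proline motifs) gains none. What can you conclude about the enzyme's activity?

Cyclin B1-Cdk1 transfers phosphate from ATP to serines and threonines, strongly preferring those followed by proline. Pro-Q Diamond reports phosphate on a protein, while Coomassie reports how much protein is present. Bacterially expressed histones start essentially unphosphorylated, and the time-zero sample accounts for background staining. A gain in Pro-Q signal at equal loading therefore means that phosphate was added during the incubation.

Could a kinase carried over from the insect cells be responsible? It would have to survive two different affinity steps, be scarce enough to escape notice by Coomassie, and still phosphorylate H1.1 strongly while sparing H1.8. Both histones are rich in basic residues and offer serines and threonines, so a promiscuous kinase, or one preferring basic sequences, would be likely to label both. The pattern is just what the main component of the preparation should produce, which makes a contaminant an unlikely explanation.

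You can conclude that the preparation is active and shows the substrate preference expected of Cdk1. It phosphorylates the histone containing serine-proline motifs and gives no detectable phosphorylation of the one lacking them, even after an hour with ample ATP. This single endpoint does not give a catalytic rate or say how many of the five sites are filled, but a check before use needs neither. The enzyme is ready to use, and 50 nM at 25°C is a reasonable starting condition.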